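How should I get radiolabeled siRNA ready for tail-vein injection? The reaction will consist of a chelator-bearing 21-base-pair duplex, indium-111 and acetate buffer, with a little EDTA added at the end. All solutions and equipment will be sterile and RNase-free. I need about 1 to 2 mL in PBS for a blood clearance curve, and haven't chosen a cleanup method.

Best answer: With any buffer exchange before injection, ask whether the product is an assembly that could clump on the way. Complexes of siRNA and polycation can emerge from a desalting column in PBS with micron-sized aggregates, probably owing to resin contact and weak repulsion, and need filtering to restore their size.

That requires particles, or something to bridge the RNA molecules into them. Your reaction has no polycation or carrier, and a short duplex by itself is freely soluble in PBS.

Ordinary desalting will do. Working aseptically, equilibrate a PD-10 with about 25 mL PBS, load the reaction, and collect small fractions. The duplex elutes ahead of the indium-EDTA. Pool the early peak, make your normal purity and activity measurements, and dose from that pool.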